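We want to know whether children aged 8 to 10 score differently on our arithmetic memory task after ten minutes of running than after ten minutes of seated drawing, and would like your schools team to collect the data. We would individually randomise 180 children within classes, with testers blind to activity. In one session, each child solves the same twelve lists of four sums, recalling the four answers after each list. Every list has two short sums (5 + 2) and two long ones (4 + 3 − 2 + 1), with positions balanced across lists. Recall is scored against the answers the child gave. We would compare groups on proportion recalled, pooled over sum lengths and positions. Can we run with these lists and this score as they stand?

The score begins as an answer the child produces, which must survive the remaining sums and then be reported. The first place it can go astray is the arithmetic. Scoring against the child's own answer means a miscalculation correctly remembered still counts, so arithmetic errors are not directly counted as forgetting.

While an answer is held, later sums delay recall and interfere with it. Long sums also generate intermediate totals that could be recalled in its place. An answer followed by long sums therefore has a harder time, and within a fixed list a short sum has more long companions than a long sum does. That would complicate a comparison of recall for short versus long sums. Here, though, lengths and positions are pooled, and both groups get identical lists, so list composition cannot create a group difference.

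Running might change how quickly children calculate, and hence how long they hold each answer. That would matter for a claim about memory capacity alone. The question is whether they score differently on this task, so a change through speed is part of the effect being sought.

At recall, answers from earlier lists may intrude, and small numbers can be guessed. Both groups face the same opportunities, and with a single session nobody has met the lists before. Could the score be stuck at either extreme? Four answers held through intervening calculation should stretch children this age, while the last answer should be fairly easy to retain. Across 48 items, I expect room to move either way.

Finally, the scores become a group comparison. Individual randomisation within classes protects against differences in age, ability and teaching, and blind testers limit biased prompting or scoring. Ninety children per group gives about 80% power for a difference of 0.42 standard deviations, so this can detect a moderate effect.

None of this undermines the comparison they want. I would run the study with these lists and the pooled score as they stand.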